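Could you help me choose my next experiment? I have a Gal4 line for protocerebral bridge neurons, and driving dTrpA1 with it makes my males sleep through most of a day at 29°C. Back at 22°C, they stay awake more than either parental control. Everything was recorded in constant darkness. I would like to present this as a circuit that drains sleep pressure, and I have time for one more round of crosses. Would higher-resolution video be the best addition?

Spend those crosses on tsh-Gal80, which shuts off Gal4 activity in the ventral nerve cord. Video helps establish sleep, but cannot tell you whether brain cells cause the sleep while cord cells cause the waking afterwards. That split has been seen with just one driver, so treat it as something to test.

Make your experimental genotype and both parental controls with and without Gal80. Set up GFP crosses too, and check at identical microscope settings that the cord signal goes and your bridge neurons remain.

Run the males together in darkness through baseline, 24 hours at 29°C and a whole recovery day. For each phase, take their change from baseline and subtract the controls' change. Then test whether Gal80 shifts that value.

If they sleep just as much but no longer stay awake afterwards, drop the sleep pressure claim, because the waking needs tsh-expressing cells. Weaker induction would make that ambiguous. If both phases remain, your idea is viable but unproven. If neither does, you cannot credit the bridge neurons alone.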